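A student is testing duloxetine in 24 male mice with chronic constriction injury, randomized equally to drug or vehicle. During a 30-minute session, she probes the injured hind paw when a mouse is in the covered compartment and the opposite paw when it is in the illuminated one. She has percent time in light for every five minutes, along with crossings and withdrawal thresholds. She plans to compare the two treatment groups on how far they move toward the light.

**Question 1. When can a simple comparison by treatment mislead in this test?**

It can mislead when each group combines the sexes and the controls of one sex never learn avoidance. That sex gives the drug nothing to reduce and dilutes the estimate, even if total time in light looks similar in both.

**Question 2. Does that concern change her plan?**

It does not, because all her mice are male. No second sex is being averaged in, so her two-group comparison is right. Her conclusion will apply to males.

**Question 3. How should she carry it out?**

She should subtract each mouse's first five-minute percentage from its last and see, as usual, that vehicle animals favor the dark but move toward the light. She then reports the duloxetine mean minus the vehicle mean, with a confidence interval. A smaller shift on duloxetine indicates reduced avoidance. Crossings help her judge sedation, and thresholds show whether reduced sensitivity to touch could contribute.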